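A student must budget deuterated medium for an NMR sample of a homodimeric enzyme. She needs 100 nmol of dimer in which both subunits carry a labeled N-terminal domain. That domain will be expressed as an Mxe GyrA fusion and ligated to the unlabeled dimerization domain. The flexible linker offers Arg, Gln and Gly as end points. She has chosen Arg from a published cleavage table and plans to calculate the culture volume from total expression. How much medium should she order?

Fusion that hydrolyzes inside the cell consumes isotope but gives a fragment that cannot ligate. Usable yield equals fusion expressed × fraction intact at harvest × fraction thiolyzed × fraction ligated.

**1. Which construct should the budget assume?**

She should start with Gly and prepare another junction as a backup. Readily cleaved residues such as Arg, Gln and Lys can forfeit close to half the fusion during growth at 25–37 °C. Gly generally forfeits a tenth or less and, despite its ranking, releases useful amounts with concentrated MESNA. Support for this default is narrow and other labs report mixed outcomes, so she must test it. It does not extend to structured junctions or other inteins.

**2. What should she measure before ordering?**

She should express unlabeled fusion for about six hours at 25 °C and run a thiol-free gel. With each band's intensity divided by its mass, the fraction lost is free intein/(free intein + fusion). If that is high, she can move the junction or try 18 °C, comparing intact fusion per liter because cooling reduces expression.

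Next she binds the fusion to chitin without thiols and cleaves with 200 mM MESNA in strongly buffered HEPES, pH 7.4, for at least 12 hours at room temperature. She checks the beads for leftover fusion and confirms the thioester at 124 Da above the free acid.

The cysteine partner also needs checking. Ssp DnaB fusions can cleave completely in cells, so a protease may be preferable. She then trial-ligates as near 1 mM as solubility allows and assays the product's activity.

**3. How does that become a volume?**

The doubly ligated fraction is roughly the efficiency squared. If half the subunits ligate, she needs 400 nmol of partner dimer and, at equal stoichiometry, 800 nmol of thioester. She divides this by thioester recovered per liter, allowing extra for purification and poorer deuterated growth. Unreacted fragments can be religated. If ligation remains poor and both pieces are soluble, split-intein trans-splicing in vitro is an alternative, though it alters several linker residues.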